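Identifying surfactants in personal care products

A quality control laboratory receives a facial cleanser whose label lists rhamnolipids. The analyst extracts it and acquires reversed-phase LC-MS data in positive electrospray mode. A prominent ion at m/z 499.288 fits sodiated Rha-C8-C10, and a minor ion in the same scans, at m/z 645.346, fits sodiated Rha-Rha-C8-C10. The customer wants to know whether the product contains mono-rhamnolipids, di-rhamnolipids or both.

Overlay the two ion traces, and report both compounds only if each has its own peak. Use a gradient that resolves standards, with the di-rhamnolipid normally eluting first. Electrospray can apparently attach rhamnose as well as remove it, so a correct mass proves neither that the heavier compound is present nor that it is the parent. If its weak trace merely follows the stronger one, provisionally report the mono-rhamnolipid and flag a probable source artifact. Evidence for this addition is limited, so check whether similarly concentrated pure mono-rhamnolipid produces the heavier ion.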